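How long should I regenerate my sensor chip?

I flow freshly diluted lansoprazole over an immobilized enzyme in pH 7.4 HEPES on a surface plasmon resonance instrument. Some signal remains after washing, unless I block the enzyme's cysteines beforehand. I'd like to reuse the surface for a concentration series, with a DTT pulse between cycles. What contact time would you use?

Possibly no contact time will work. DTT cleaves the disulfides these drugs make after acid activation. Applied at neutral pH, they can form reduction-resistant cysteine adducts, probably carbon-sulfur links at benzimidazole C2. DTT then stops new modification without freeing occupied cysteines, so every cycle starts with fewer sites.

This isn't established for proteins generally, so test yours in solution. Treat it, add 5 mM DTT for 15 minutes, desalt, and compare activity and free thiols with their values before reduction. If neither increases, use a fresh surface for each concentration.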